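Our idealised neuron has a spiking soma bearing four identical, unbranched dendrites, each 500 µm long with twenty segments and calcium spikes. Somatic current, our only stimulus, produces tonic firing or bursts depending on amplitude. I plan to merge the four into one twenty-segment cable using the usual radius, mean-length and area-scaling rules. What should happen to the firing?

Merging excitable dendrites often costs a firing mode, because it draws the dendritic spike generator toward the somatic one. Purkinje models lose their tonic phase, probably from overly tight coupling, and a long, thin, active connector is used to recover it.

For that to happen, some distance has to disappear. Your four cables lie in parallel and have equal lengths, so the merged cable is still 500 µm long, with every segment as far from the soma as before. By symmetry, the four also carry identical voltages, so one can represent them all.

Expect the same tonic firing and bursts at the same currents. Go ahead with twice the original radius, which conserves axial resistance, and apply your usual area scaling with a factor of two.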